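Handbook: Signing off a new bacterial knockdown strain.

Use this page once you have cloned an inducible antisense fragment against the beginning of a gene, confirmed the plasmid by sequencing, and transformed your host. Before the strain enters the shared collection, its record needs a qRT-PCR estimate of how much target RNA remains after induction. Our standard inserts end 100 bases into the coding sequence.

1. **Anchor the main amplicon on both sides of +100.** Use primers around +10 to +30 and +160 to +200. This choice matters most: internal pairs also detect antisense and plasmid, while downstream pairs can miss knockdown because RNA beyond the binding site may survive.
2. Also assay +250 to +370 and any later operon genes. Evidence for localized loss is slim and varies between labs, so establish what your host does.
3. Verify induction with one insert primer and one transcribed-vector primer, which together distinguish antisense from message.
4. Harvest early and late, because silencing can wear off. Use DNase and random primers so that one cDNA serves all assays.
5. Record 2^(−ΔΔCt) per amplicon, since averaging hides local loss. ΔΔCt is (target Ct − reference Ct) induced, minus the same uninduced.
6. Exclude artifacts. The main pair should not amplify chromosome-free plasmid or respond to inducer in empty-vector cells. Induced and uninduced RNA pooled equally before reverse transcription should give their linear mean.
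7. If no target signal declines, test protein or activity, because antisense may block translation alone.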